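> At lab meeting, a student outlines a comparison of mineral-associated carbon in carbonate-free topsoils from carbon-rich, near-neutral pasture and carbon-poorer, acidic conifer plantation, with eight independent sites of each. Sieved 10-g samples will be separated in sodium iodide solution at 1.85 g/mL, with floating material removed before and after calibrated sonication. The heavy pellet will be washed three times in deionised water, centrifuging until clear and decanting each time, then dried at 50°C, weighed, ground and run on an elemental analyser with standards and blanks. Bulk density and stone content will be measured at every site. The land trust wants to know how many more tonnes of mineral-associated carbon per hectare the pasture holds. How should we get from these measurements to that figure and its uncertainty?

Your calculation starts with pellet mass times its carbon fraction, divided by the dry mass of soil fractionated. Multiply that by fine-earth bulk density in g/cm³, depth in centimetres, the stone-free volume fraction and 100 to get tonnes per hectare. The question is whether a difference in that number could arise without the same difference in the field.

Residual sodium iodide would dilute the carbon concentration, but it increases pellet mass correspondingly, so it cancels. Carbonates are absent. Calibrated sonication and a second flotation should remove most trapped plant debris, and centrifuging until clear should retain most fine clay.

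Clear liquid can still contain dissolved carbon, though. Concentrated sodium iodide replaces the calcium and other cations that help hold organic matter on minerals. Washing with deionised water then lowers the ionic strength, encouraging that sodium-saturated organic matter to dissolve. You would pour away some of the very pool you want to measure, and a smaller pellet carbon content would look exactly like a smaller field stock.

Would the loss cancel between land uses? Even equal percentage losses would shrink a difference expressed in tonnes. From general soil chemistry, I would also expect near-neutral pasture to depend more on calcium bridging, and acidic plantation more on aluminium and iron bonding, which sodium disrupts less readily. Underestimating the pasture's advantage therefore seems the likelier risk, although I cannot tell you its size. Analyser standards and eight sites per group would not reveal it.

Keep the spent iodide solution and washes from each sample, and measure their dissolved organic carbon against matching reagent blanks, using a method that tolerates iodide. Because some will come from plant debris or already soluble material, calculate each site's stock both without and with it, as approximate lower and upper limits.

Then compare site means over the same depth, with a Welch 95% interval using eight sites per group. Give the trust that pellet-based difference and interval, alongside a separate range showing how far the dissolved carbon could shift it.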